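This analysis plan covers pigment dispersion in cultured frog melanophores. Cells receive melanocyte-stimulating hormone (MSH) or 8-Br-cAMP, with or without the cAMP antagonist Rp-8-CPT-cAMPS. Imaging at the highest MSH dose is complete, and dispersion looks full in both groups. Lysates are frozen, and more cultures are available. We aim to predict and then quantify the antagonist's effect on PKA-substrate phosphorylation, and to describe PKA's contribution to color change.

A whole-cell blot adds together many substrates and PKA pools, while a cellular response may be fully driven by one small pool. Each readout therefore has its own reserve, and predicting the blot from full dispersion would risk underestimating inhibition.

1. Our primary prediction is that an antagonist dose that abolishes analog-evoked phosphorylation will partly reduce MSH-evoked phosphorylation, even where pigment disperses completely.

2. We will collect matched MSH concentration curves for cAMP, phosphorylation and dispersion. If dispersion saturates far earlier than cAMP, we will not assume that phosphorylation does too.

3. We will compare MSH and analog at doses giving similar uninhibited phosphorylation. Using signals normalized to total protein, we will calculate inhibition as 1 − (increase over basal with inhibitor)/(increase over basal without inhibitor).

4. We will repeat the comparison with ATP-competitive H89, because the ranking of the stimuli can reverse at another inhibitory site. Since H89 affects other kinases, we will confirm with the peptide PKI and an inactive control, verifying delivery by blot.

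5. We will fit full dispersion curves under each inhibitor and report maxima and ΔpEC50, defined as control minus inhibited. The fold shift is 10^ΔpEC50. A shift of a few fold could be invisible at our highest dose.

6. We will inhibit adenylyl cyclase at submaximal MSH doses. If cAMP is well mixed and roughly proportional to dose, leaving a fraction f of synthesis should shift the curve by 1/f. No shift would suggest locally saturated sites. To check for resistant cyclase, we will confirm that cAMP and phosphorylation fall, and test whether a receptor generating less cAMP is more vulnerable.

These expectations rest on limited evidence from one mammalian cell type, with local cAMP inferred. If our curves show little reserve for dispersion, it may follow the blot closely.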